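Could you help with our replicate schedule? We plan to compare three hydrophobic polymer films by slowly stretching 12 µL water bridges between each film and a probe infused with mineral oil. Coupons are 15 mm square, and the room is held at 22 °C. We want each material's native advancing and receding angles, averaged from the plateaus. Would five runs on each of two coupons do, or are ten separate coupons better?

Before counting replicates, consider that your probe carries something that can migrate to the specimen. A lubricating liquid may coat a bridge and arrive at its other end. If it can't spread fully there, it may restrain the edge, probably as a tiny raised collar.

Your films could thus show inflated ranges, each reflecting how that polymer interacts with mineral oil. Reused coupons would carry oil into later runs, but fresh ones could acquire it during their first. Either schedule might give you a precise, wrong ranking.

The warning comes from silicone oil on methylated glass, bridged by glycerol–water. There the transferred oil roughly doubles the angle range and leaves no plateaus to average. The infused end takes up nearly all the movement, and the solid end responds through its angle. Your materials may differ, so begin with a pilot.

On one spare coupon of each polymer, inflate and deflate a sessile drop before and after oil reaches it. On another, run a bridge with dyed oil, following angle and radius at both ends. Widening, transferred dye and a sloping loop would indicate the same trouble. For native angles, use oil-free sessile drops on separate coupons that have never met the probe, and count each coupon as one replicate.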